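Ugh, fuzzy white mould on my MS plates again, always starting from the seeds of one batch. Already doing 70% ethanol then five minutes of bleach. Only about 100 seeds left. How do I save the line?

The fungus is probably inside the seed coat, where bleach can't reach. Assuming these are Arabidopsis, I'd sow 20 seeds straight onto clean, moist compost, where mould that overruns sugary plates often does little harm. Stratify for three days at 4°C, water from below, and remove the lid soon after germination. You only need a few healthy plants for fresh seed, and you can genotype them if you normally select on plates.

As a backup, soak another 15 in sterile water for a few hours so spores start germinating, and pick out any chaff. Give them one minute in 70% ethanol, ten minutes in fresh bleach at about 1.5% hypochlorite with 0.05% Tween 20, and five sterile rinses. Space them over several plates of half-strength MS without sucrose, adding 0.1% Plant Preservative Mixture if you have it. Check daily and move clean seedlings to a fresh plate at once. Even a slightly mouldy seedling can often be rinsed and rescued in soil.

Keep the remaining seeds cool and dry, and don't risk them on harsher bleaching, since infected seed is often already weak. Harvest the next generation from fully dry siliques and store it over silica gel, as damp harvesting or storage is the usual source of this trouble.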